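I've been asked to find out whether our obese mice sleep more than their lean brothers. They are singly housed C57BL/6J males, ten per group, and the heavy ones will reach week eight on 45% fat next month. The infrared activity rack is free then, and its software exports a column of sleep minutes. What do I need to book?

That column is just time without beam breaks. The 40-second rule works for healthy lean mice, but in obese males like mine it misses the extra hour or two of daily sleep that EEG shows, even when counts clearly drop. If my groups tied, I couldn't call their sleep equal, and rescoring at 20, 30 or 50 seconds wouldn't rescue it.

I need a signal that tells sleep from sitting still. I'll book EEG/EMG implants and recording for both groups, house them identically, and use the rack's counts only for a locomotor activity figure.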